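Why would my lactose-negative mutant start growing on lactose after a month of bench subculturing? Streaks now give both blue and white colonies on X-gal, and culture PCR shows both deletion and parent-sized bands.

Your culture is most likely mixed with a Lac-positive strain, probably the parent, picked up during subculturing or carried along from the original isolation. A deletion can't revert to give a parent-sized band, and lactose would quickly enrich even a few positive cells.

- Streak your earliest frozen stock on LB with X-gal and IPTG. If you have none, use a well-isolated white colony.
- Restreak twice, then PCR single colonies alongside parent and no-template controls. Expect only the deletion band from whites and the parent band from blues.
- Confirm that a white clone grows on minimal glucose but not lactose, then freeze it in 15 to 20% glycerol.

Start future experiments from that stock, and repeat anything important done with the mixed culture.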